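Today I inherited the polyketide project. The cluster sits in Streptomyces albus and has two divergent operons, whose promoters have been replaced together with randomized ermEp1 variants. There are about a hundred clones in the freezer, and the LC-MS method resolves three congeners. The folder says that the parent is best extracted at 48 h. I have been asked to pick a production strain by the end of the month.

I could extract everything at 48 h, but that time belongs to the native promoters. I can't read "constitutive" as "early." Replacements like these can move first product from around 12 h to around 24 h and keep it accumulating for days. I'll screen at about 90 h instead.

Next I need triplicate curves for the best clones and the parent, recording dry biomass and all three congeners every 12 h. I'll add 18 and 30 h samples and go beyond 96 h if anything is still rising. Each strain will be judged at its own peak. The evidence for a delay is slim, so these curves are also my check on it.

To understand the winners, I'll fuse their promoters and the native ones to a reporter, keeping host, medium and sampling times the same. Specific activity is (sample activity − promoterless activity) / dry biomass. RNA measurements will confirm expression within the cluster. I also want single replacements as controls for balance, because the strongest pair may well make less total product.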